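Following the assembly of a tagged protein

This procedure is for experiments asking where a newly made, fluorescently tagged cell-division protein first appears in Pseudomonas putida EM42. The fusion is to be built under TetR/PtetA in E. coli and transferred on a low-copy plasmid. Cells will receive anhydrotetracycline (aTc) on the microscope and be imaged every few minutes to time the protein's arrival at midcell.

An image records all the mature fluorescent protein in a cell, including any made before induction. Passing a test in E. coli doesn't ensure an empty first frame: one cassette of this type, regulated there, is effectively always active in EM42-derived P. putida, even at low copy. Other Tet designs are inducible in the species, and laboratories' results are not uniform.

1. Put plain GFP in your exact cassette and backbone, because a shared name doesn't predict behaviour.
2. Pick three independent transformants each of EM42 and E. coli, so that one odd clone cannot mislead you.
3. Grow them for 2 h with and without 0.5 µM aTc. Induction in E. coli verifies the plasmid and inducer.
4. Measure by cytometry and subtract each host's empty-vector signal to remove autofluorescence. Divide treated by untreated.
5. Reject constructs that leave untreated EM42 bright, since old protein would obscure new. A ratio near 1 indicates constant expression.
6. Retest any replacement regulator, as it may also fail. Start imaging with a construct that rises from background to bright.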